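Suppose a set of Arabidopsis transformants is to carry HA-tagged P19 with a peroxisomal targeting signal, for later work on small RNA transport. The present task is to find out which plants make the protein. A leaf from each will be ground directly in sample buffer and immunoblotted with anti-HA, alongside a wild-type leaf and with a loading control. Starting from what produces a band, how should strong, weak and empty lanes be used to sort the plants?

The samples are whole-leaf extracts, with no organelle purification. Band strength reflects the total protein loaded, multiplied by the share of it that is fusion and by the efficiency of detection. With loading and detection matched, the band therefore tracks the fusion's abundance in the leaf.

A purified peroxisome lane depends on something more, namely how much of that fusion is in the organelles at harvest. In Arabidopsis, HA-containing fusions can deliver small RNA yet barely show in that lane, even with an antibody against the protein itself. There one would load more than for the marker and probe for a shared cargo in lines with and without the signal, keeping the line if delivery requires the signal and calling import unproven if neither cargo nor protein appears.

That extra factor does not enter here, because the whole leaf is sampled, and such fusions remain abundant in total extract. Read the blot as usual. Keep plants with a clear band of the expected size that is absent from wild type, rank weak ones as low expressers, and set aside those with empty lanes.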